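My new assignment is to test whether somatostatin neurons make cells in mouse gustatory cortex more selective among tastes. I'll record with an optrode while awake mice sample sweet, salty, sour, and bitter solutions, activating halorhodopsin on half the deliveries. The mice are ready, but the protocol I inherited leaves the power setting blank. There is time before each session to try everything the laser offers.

Trying everything could cost me the circuit I want to study. Heavy interneuron silencing can eliminate sensory responses and cause irreversible bursting, which would taint even the unlit deliveries. The evidence is unquantified and inconsistent across labs, so I need my own check.

I'll measure resting activity and taste responses before switching the laser on. Then I'll creep upward with short, faint pulses and settle on the first level that clearly lifts spontaneous firing, judging suppression by spikes instead of wattage. After calibration and after the last delivery, light-off rates, burstiness, and taste responses should still match my starting record.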